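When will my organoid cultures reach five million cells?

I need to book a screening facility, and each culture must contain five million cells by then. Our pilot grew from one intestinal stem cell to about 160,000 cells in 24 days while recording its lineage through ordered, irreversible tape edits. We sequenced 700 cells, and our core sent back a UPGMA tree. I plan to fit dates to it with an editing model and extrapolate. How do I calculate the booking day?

Best answer: With steady expansion, the day is ln(5,000,000)/r, counted from the founder, where r is birth rate minus death rate. Your plan could more than double r and have you booking weeks too early. The suspected reason is that wrongly clustered cells force nearly unedited ancestors, whose divisions the model then pushes toward day zero.

Get r by inferring the branching pattern and dates together in SciPhy. Use per-tape editing rates, unequal insertion probabilities and an origin of 24 days. If you cannot wait a week or two, multiply the core's branch lengths by 24/root height and fit a birth-death-sampling model without moving the nodes. That interval will leave out tree uncertainty.

Let the sampling fraction be estimated, because imposing 700/160,000 can shift r too. Run the imposed value only for comparison.

These recommendations rest on little evidence, so check before booking that exp(24r) is near 160,000 and ln(2)/r is a believable doubling time. Your count suggests about 0.5 per day, or day 31. Convert both ends of your fitted interval into a booking window.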